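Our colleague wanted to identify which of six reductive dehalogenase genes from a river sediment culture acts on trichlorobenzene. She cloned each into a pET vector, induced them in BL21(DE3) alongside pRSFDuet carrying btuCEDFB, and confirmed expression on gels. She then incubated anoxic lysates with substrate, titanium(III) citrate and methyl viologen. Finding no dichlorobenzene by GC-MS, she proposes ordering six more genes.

The order should wait, because these negatives are inconclusive. T7 expression in BL21(DE3) can produce visible protein with so little activity that true substrates are missed.

Her most useful change is to express from trc in DH5α. This can raise activity substantially even when the cells rely on native B12 uptake. She should also retain the helper. It looks useless in a strain without T7 polymerase, but it can give about twice the cobalt loading and activity. Background transcription from a high-copy plasmid is a plausible, unconfirmed explanation.

Since the host preference may not hold for every enzyme, she should first take a dehalogenase with a known substrate and test identical plasmids in both strains, plus an empty-vector control for the helper. Product per amount of cells should decide the system. If she can obtain a strain engineered for iron-sulfur assembly, it deserves the first try.

She can then repeat the screen. Before rejecting any candidate, she should purify it and divide moles of cobalt by moles of enzyme. A value far below one leaves the negative in doubt.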